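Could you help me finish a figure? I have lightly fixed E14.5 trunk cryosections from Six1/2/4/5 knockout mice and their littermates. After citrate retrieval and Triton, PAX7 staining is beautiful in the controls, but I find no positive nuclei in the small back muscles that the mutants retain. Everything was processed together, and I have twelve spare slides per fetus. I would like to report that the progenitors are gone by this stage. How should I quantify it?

A cell is counted only if it holds enough marker to cross the detection threshold. Deleting upstream regulators may lower PAX7 per cell, so your bright controls cannot validate the mutant zero.

First, test your spare mutant slides. Rehydrate in PBS, immerse in acetone at −20°C for 10 minutes, and air-dry for 10 minutes before blocking. This can reveal PAX7 cells that citrate and Triton miss. The evidence is limited, and it is unclear whether acetone should replace citrate or follow it. Compare citrate alone, acetone alone and both on adjacent sections, each with a no-primary control. Choose whichever gives the clearest specific nuclear signal in the mutant, then use it for both genotypes.

Count nuclei per myosin-positive area, and report intensity separately. If you still get zero, confirm that the protocol detects mutant progenitors at an earlier stage or another site, and check MYOD and myogenin for differentiation. Until then, your legend should say, "No PAX7-positive cells were detected under these conditions."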